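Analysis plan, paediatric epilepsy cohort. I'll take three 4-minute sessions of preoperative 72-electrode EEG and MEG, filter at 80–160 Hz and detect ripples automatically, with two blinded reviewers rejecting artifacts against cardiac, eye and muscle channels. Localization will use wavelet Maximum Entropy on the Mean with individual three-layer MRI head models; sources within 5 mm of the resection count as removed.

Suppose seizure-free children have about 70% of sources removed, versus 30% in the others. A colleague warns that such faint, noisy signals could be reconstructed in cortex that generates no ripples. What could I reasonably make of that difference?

Each processing step can add something of its own. The band-pass filter can turn sharp spikes or muscle bursts into apparent oscillations. Your reviewers and reference channels should remove most non-cerebral events, and residual spike ringing would still tend to point to epileptic cortex. It would affect whether you call the marker a true ripple more than its association with outcome.

The head model and inverse solution can misplace weak events, as your colleague says. Wavelet MEM suits brief oscillations in noise, but errors of roughly a centimetre remain plausible, so the 5 mm rule will misclassify some sources. However, the algorithm knows neither the resection nor the outcome. Spurious sources should fall inside a resection at a low rate in both groups, and mislocalization would generally shrink the difference. To create a 40-point gap, the errors would have to track outcome strongly.

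The resection boundary offers one way for that to happen, because larger cavities capture more sources by chance. Yet a focal resection covers only a small fraction of the cortex, so scattered noise would not approach 70%. Compare resection volumes and locations between groups, with the child as the unit of analysis, particularly if any operations were multilobar.

I would read the difference as reasonable evidence that the localized ripples carry information about epileptogenic tissue, and that removing more of their sources is associated with seizure freedom. Phantom sources are an unlikely explanation. The result would not show that every source is real, that localization is accurate to 5 mm, or that extending a resection to include them would improve outcome.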